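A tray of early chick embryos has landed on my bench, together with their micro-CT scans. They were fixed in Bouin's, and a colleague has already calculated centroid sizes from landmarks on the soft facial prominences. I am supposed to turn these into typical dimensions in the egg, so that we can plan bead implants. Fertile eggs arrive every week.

Most people would add 15% for shrinkage and move on. However, Bouin's can take about a quarter off the linear size of embryonic mouse heads, which calls for dividing by 0.735, an increase of 36%.

Reports vary even for mice, so I need a chick factor. I will photograph embryos of matching stage submerged in one pose, both fresh and after our full processing, using identical landmarks. Mean processed centroid size divided by the fresh mean gives the fraction retained. I will divide my colleague's values by that fraction and report it alongside them.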